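When does a negative result tell you more about the test than about its subject? Indole can protect Pseudomonas against an antibiotic. Test a mutant at the indole dose that suits the wild type, and protection may vanish, so you call the gene essential. At another dose it returns, possibly because the mutation shifts a balance between defence and stress.

Now take grid cells, the brain's position trackers, whose joint activity traces a torus. Analyse only the busiest moments, and recordings show it better than simulations without oscillations. Pick moments randomly, and the order flips, probably because busy moments are reliable in recordings but noisy in those simulations.

Each time, one setting looks impartial while sitting closer to what one candidate needs.

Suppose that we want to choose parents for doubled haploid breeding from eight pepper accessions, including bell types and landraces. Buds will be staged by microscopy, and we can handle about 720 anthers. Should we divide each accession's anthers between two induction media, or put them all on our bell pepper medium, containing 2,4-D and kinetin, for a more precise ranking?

The accessions correspond to our mutants and datasets, and the medium to the dose or sampling rule. I would suspect a ranking tilted towards bell types, with useful landraces discarded. Extra precision would not remove that tilt. And because a medium has many ingredients, there is no single dose to titrate, so we compare whole recipes.

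Divide the anthers. In pepper's relative, eggplant, genotypes that give only callus on standard 2,4-D and kinetin medium can give direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. The cause is unknown and the evidence narrow, so for pepper this is only a candidate. Give each accession three replicates of 15 anthers on each medium, score embryos apart from callus, and see whether the order changes before rejecting a parent.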